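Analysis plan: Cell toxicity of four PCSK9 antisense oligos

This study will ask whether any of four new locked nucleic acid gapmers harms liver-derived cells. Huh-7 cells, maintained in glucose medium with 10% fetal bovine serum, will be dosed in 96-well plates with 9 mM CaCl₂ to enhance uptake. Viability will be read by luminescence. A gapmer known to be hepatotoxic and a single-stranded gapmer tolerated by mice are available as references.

The assay medium will be chosen before any candidate is scored. Under calcium-enhanced uptake in Huh-7 cells, glucose markedly reduces the killing seen in galactose for one gapmer whose liver-targeted form is hepatotoxic in mice. That finding covers a single sequence, but if ours share the behavior, a glucose-only screen could pass a harmful oligo.

One plate will compare our medium with a glucose-free version containing 10 mM galactose, with serum and calcium matched. Each medium will have untreated wells and both references at 2 µM. At 72 hours, relative viability will be calculated within each medium as (treated − cell-free blank) / (untreated − cell-free blank).

If untreated or tolerated wells deteriorate, we will adjust the medium, calcium or dose. If the toxic reference does nothing in either medium, we will verify uptake and lengthen exposure.

The candidates will then be tested at 0.125–2 µM for 72 hours. We will keep glucose if the references separate at least as well there, and use galactose if it separates them better.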